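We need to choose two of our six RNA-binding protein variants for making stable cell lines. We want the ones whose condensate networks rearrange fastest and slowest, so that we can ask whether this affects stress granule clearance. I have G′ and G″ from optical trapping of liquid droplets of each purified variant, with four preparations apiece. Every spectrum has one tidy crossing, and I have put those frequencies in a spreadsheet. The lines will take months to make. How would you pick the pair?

Go back to the full spectra before choosing, because sorting that spreadsheet could select the wrong variants. Condensates often have a fast relaxation, attributed to chain conformation, and a slow one, attributed to network rearrangement. When the fast mode has more than roughly a quarter of the slow mode's viscosity, the inverse crossing frequency sits nearer the fast time. Your apparently quickest variant could therefore have a very slow network.

1. For each variant, jointly fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], summing over modes 0 and 1. Use ω in rad/s, logarithmic residuals, nonnegative parameters and τ₀ < τ₁.
2. Keep a simpler model wherever the residuals and an information criterion support it.
3. Bootstrap over preparations. If τ₁ is poorly constrained, or 1/τ₁ lies below your range, collect lower frequencies.
4. Choose the variants with the smallest and largest τ₁, provided they are clearly separated.

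The standard error of τ₁ can approach 50%, so treat candidates within uncertainty as tied and decide between them on practical grounds.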